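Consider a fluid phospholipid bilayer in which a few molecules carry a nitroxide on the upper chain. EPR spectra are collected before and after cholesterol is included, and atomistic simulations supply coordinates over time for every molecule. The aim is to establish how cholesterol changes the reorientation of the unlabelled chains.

A confined axis loses only part of its orientational memory, and how much it loses is distinct from how quickly. For a unit axis u, that memory is C(t) = ⟨P2(u(0)·u(t))⟩, averaged over molecules and origins, with P2(x) = (3x² − 1)/2.

It starts at one and, for motion symmetric about the bilayer normal, settles at S². Representing the decay by two processes gives

C(t) = S² + (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)].

Integrating the bracket yields the effective time, wτ1 + (1 − w)τ2.

In a cone picture, narrowing the cone shortens this time and slowing diffusion lengthens it. Fixing diffusion therefore forces a speed-up as order rises. In simulated fluid DPPC, the two effects roughly cancel for the upper host chain, whereas the nitroxide's time about doubles. Neither order nor probe time therefore determines host time.

Hence fit each species at each composition, using curves that reach their plateaus. Obtain u by crossing the nitroxide's N–C bonds, or the C–H bonds of the matching sn-2 carbon. Evidence for the cancellation is mixed across labs, so check it with your own fits and NMR relaxation.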